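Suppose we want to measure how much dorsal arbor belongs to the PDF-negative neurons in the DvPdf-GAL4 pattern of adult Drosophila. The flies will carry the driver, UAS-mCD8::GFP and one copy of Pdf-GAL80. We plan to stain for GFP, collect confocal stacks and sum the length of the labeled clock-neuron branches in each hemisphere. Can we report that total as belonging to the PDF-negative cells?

Yes, and the reasoning follows from how a branch becomes labeled.

A neuron makes GFP when it contains GAL4 that GAL80 has not inhibited. The labeled set is therefore the driver's pattern minus the cells in which repression actually works. Measured length is the sum of the visible branches of those remaining cells.

Predicting that set from a promoter name goes wrong when repression misses an expected cell. This happens with DvPdf-GAL4 and a single Cry-GAL80 copy: the PDF-positive s-LNvs, though considered CRY-positive, keep their GFP. Their dorsal projections would then add to a total meant for other neurons.

The repressor in these flies is Pdf-GAL80, which does remove this driver's GFP from PDF neurons. The expected and actual subtractions agree, so:

Labeled clock-neuron length = driver's total clock-neuron length − PDF-neuron length = PDF-negative length.

The remaining cells include the fifth s-LNv and the driver's LNds, which are the ones you want. Trace the stacks as planned, and report the sum as the arbor of the driver's PDF-negative clock neurons.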